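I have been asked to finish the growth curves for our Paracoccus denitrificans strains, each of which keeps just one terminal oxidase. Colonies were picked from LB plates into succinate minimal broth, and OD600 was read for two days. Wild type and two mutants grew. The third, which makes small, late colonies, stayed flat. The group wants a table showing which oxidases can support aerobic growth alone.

I cannot enter "no" for that strain yet. Its cells went from rich to defined nutrition and from solid to liquid in one move. A respiratory mutant can fail at that transfer and still be capable of growing in the broth.

I will set our succinate medium with 1.5% agar, keeping every supplement, and restreak typical LB colonies on it once, including wild type. When colonies are pickable, I will inoculate broth at equal density from both kinds of plate, with three independent cultures of each, and follow OD600 and viable counts.

If only the cells from succinate agar grow, the flat curve points to culture history. I will sequence that culture against its parent to check for a suppressor before entering "yes". If both inocula fail while wild type grows, a real defect in this broth is likely.

The precedent is a qualitative observation in one Bordetella mutant, with no known mechanism, so my own flasks will have to show whether it applies to Paracoccus.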